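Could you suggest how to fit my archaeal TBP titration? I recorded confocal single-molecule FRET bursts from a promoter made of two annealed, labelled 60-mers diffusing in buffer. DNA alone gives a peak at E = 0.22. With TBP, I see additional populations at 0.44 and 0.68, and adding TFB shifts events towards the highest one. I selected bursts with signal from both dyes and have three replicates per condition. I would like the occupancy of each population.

Use an ordinary three-Gaussian fit with all the areas free. A middle population needs special treatment when it appears only with protein and a DNA origami carrier together, and persists regardless of force, sequence or protein. Your promoter is just two annealed strands in solution, so there is no carrier to generate that background.

1. Apply your usual corrections for background counts, donor leakage, direct acceptor excitation and detection efficiency. Keep burst selection identical throughout the titration.

2. Bin every dataset alike and normalise each histogram to unit area, so that samples with different burst counts can be compared.

3. Fit DNA alone with one Gaussian to obtain the centre and width of the unbent peak.

4. Fit the protein samples with three Gaussians, starting near 0.22, 0.44 and 0.68. Locate the peaks separately for TBP alone and TBP with TFB, because the complexes may differ in shape. Holding the middle area constant would hide changes you want to measure.

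5. Calculate each occupancy as p_i = A_i/(A_low + A_middle + A_high), where A is a fitted area. All three populations belong in the denominator.

6. Inspect the residuals and confirm that the third Gaussian is needed. Fit the replicates separately, then plot the mean occupancies and their spread against TBP concentration, with and without TFB.

Before giving the middle population a structural name, make the routine checks. Compare dye lifetimes and anisotropies with and without protein, since a nearby protein can alter a fluorophore. Also look for switching within bursts. Exchange between the outer states produces intermediate values only if dwell times are comparable to or shorter than a burst, typically around a millisecond. If neither explanation holds, a distinct, less bent complex is a reasonable reading. In the meantime, report its fitted share alongside the other two.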